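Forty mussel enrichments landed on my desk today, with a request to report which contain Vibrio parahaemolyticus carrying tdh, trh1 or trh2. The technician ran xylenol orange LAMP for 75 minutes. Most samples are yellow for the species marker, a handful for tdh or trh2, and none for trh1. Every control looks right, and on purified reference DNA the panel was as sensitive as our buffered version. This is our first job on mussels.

I should run qPCR on every colour-negative virulence target in the species-positive extracts before reporting anything absent. Xylenol orange needs the pH to fall from about 8.5 to below 6.7, and a sluggish reaction can build product yet stop short of that. Mussel extract might affect just one primer set, however well it handled clean DNA. My empty trh1 column could therefore be real or an artefact.

To learn which targets will need this in future, I will add 1, 10, 100, 1,000 and 10,000 CFU of suitable reference strains to replicate portions of target-free mussel and follow our usual enrichment and extraction. Each target gets a colour call, a gel of that same reaction, and qPCR on the extract. I must open the tubes away from the setup bench.

Ladders without yellow would implicate the readout, whereas detection by qPCR alone would suggest poorer amplification. Targets that keep pace with qPCR can skip routine confirmation afterwards. Meanwhile, anything I cannot retest goes out as "not detected by colour, unconfirmed".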